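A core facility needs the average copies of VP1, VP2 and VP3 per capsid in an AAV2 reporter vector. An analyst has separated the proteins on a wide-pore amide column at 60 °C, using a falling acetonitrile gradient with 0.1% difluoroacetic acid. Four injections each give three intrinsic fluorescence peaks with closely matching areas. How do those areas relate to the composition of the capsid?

Fluorescence comes mainly from tryptophan, so a protein's area A is approximately proportional to its abundance times its tryptophan count W. A capsid has 60 subunits, which gives copiesᵢ = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ).

This assumes that each area belongs to one protein. In amide-HILIC, VP3 elutes first, followed by VP1 and, close behind, VP2. Partitioning into the column's water-rich layer is considered exothermic, so heat weakens retention, and the last two peaks overlap.

If integration transfers a net area d from VP1 to VP2, their ratio becomes (A₁ − d)/(A₂ + d). At 60 °C, this can roughly halve the ratio and reverse the ranking. Their sum is conserved, so VP3 looks normal. The transfer recurs with every injection, so replicates agree. Dividing by W cannot remove it.

The analyst must therefore shrink d by rerunning near 25 °C with a shallow gradient, then apply the formula. Support for that temperature is limited, so compare resolution at 25, 45 and 60 °C and cross-check by intact mass spectrometry. Neither detector establishes absolute composition.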